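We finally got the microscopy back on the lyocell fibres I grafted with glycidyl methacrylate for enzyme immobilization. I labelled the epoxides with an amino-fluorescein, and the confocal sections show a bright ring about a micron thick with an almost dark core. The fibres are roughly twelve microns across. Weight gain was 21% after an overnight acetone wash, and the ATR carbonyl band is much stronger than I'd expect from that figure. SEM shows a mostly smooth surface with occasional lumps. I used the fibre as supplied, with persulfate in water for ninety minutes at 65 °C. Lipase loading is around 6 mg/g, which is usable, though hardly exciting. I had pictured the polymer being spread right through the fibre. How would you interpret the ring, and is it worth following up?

The ring most likely marks a grafted shell. GMA is sparingly water soluble and tends to polymerize at the surface, hindering further entry. ATR samples only the outer micron or two, hence the strong carbonyl, and that shell is about 30% of the fibre volume, enough to accommodate your weight gain. The lumps are probably homopolymer, so check for weight loss on Soxhlet extraction.

One follow-up is worthwhile, because the dye might simply have failed to penetrate. Cut sections first, then stain them alongside ungrafted fibre. A persistently dark core supports the shell. If you ever want deeper grafting, try soaking the fibre in water for 24 hours first to reopen pores closed by drying, though lyocell swells readily and may gain little.

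Lipase would barely reach internal epoxides anyway, so a shell suits your purpose. Measure activity per gram, and if you need more, add surface area with finer or fibrillated lyocell.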